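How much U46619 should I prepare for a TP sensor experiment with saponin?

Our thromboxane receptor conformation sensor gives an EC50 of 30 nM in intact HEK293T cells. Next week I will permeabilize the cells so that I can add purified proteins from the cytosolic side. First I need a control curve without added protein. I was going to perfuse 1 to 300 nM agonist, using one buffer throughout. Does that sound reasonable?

Go considerably higher. Opening cells often lowers the ligand affinity of prostanoid receptors, so even an unamplified sensor in identical buffer can shift. Allow five- to tenfold with saponin, which puts your EC50 around 150 to 300 nM. Your proposed series could end at the midpoint. If you later use membrane fragments, allow 10- to 30-fold.

1. Prepare eight roughly half-log concentrations from 0.3 to 1,000 times your intact EC50. For you, these are 9, 30, 90, 300 and 900 nM, then 3, 9 and 30 µM, solubility permitting.
2. On a spare coverslip, apply A = 300 nM and then a saturating dose. Take the ratio of the two responses as f and calculate EC50 = A(1 − f)/f, assuming a Hill slope of one. A ratio of 0.91 means no change, whereas 0.50 means a tenfold shift. Move your series accordingly.
3. Record intact cells in the same session, and confirm each plateau before normalizing.
4. Look at raw baselines and amplitudes. A sensor that hardly moves might already be active, in which case extra agonist may not help.
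5. To test for an affinity change, fit exponentials to agonist washout or make antagonist Schild plots in both preparations. Faster washout or weaker antagonism supports a loss. Label every value with its preparation.
6. If you follow up with a G protein assay in permeabilized cells, titrate GTP, starting near 1 µM. Subtract the GTP-only response and check that apyrase abolishes signalling. Low GTP may hide an affinity loss by stabilizing receptor–G protein complexes.

These factors come from a single laboratory using HEK293-derived cells, and other groups' findings are mixed. Let your own paired curves decide whether they apply, and do not carry them over to GPCRs in general.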